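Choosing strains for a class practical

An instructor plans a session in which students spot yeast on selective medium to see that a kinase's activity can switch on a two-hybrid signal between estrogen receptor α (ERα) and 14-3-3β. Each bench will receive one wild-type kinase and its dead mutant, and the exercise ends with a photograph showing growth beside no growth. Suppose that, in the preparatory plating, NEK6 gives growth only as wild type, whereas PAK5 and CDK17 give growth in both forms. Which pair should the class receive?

The class should receive the NEK6 pair, and the ordinary rule of rejecting kinases whose dead mutants grow applies.

That rule causes trouble when the purpose is to discover as many regulators as possible. Although dead PAK5 supports the yeast signal, PAK5 overexpressed in HEK293 cells needs its activity to raise ERα phosphorylation and pull-down by 14-3-3β. A researcher would therefore leave such a hit unclassified until its active and dead forms had been compared in mammalian cells.

In this practical, the visible difference between two spots is the entire objective. PAK5 and CDK17 would each give students two growing spots, and no result from human cells could change that photograph. Rejecting them as teaching material makes no claim about what they phosphorylate.

To prepare the session, grow the ERα and 14-3-3β strain carrying wild-type NEK6 and the corresponding strain carrying dead NEK6. Have students spot equal amounts on selective medium, and on medium that selects only for the plasmids to show that both strains are alive. Leave PAK5 and CDK17 out of the kit.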